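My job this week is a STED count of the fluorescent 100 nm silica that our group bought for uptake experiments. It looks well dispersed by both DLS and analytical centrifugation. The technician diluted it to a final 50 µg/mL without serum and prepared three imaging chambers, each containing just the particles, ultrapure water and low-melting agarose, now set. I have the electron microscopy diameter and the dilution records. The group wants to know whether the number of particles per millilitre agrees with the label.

Seeing silica without serum makes me think of the trouble it causes during cell exposure. There, particles that are well dispersed in culture medium can collect on membranes as micrometre-sized masses, too bright for the detector and too featureless to split. But these chambers contain no cells or culture medium. The particles are held in a water-based gel, with no membranes to collect on, and my question concerns the suspension itself. The sizing results are relevant to that question, and I have no reason to add serum. A standard count per volume will do.

First, I will calculate what to expect. Dividing mass concentration by particle mass gives N = C/(ρπd³/6). For a diameter of 100 nm and a density of 1.8 g/cm³, 50 µg/mL corresponds to about 5.3 × 10¹⁰ particles/mL. A volume measuring 20 × 20 × 5 µm should therefore hold around a hundred.

Second, I will focus a few micrometres above the glass, so that anything stuck to it is excluded. I will take repeated frames to confirm that the particles stay still, and choose an excitation that keeps spots within the detector's linear range.

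Third, I will record several randomly placed stacks in each chamber, sampling at about 30 nm laterally and 130 nm axially.

Fourth, I will deconvolve, threshold by Otsu's method and divide touching spots by watershed. To avoid edge bias, I will count spots whose centres fall within a box set slightly inside each stack.

Fifth, I will divide the count by the box volume, correcting its depth for any refractive index mismatch. Multiplying objects per cubic micrometre by 10¹² gives objects per millilitre, and the dilution factor takes me back to the stock.

Finally, I will compare that value with the label, giving the variation between chambers and noting that dim particles or unresolved pairs would lower my count.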